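An enzymologist would naturally assume that using one buffer mixture at every pH makes for a fair comparison. But with α-dioxygenases, which oxidise fatty acids, the mixture itself can suppress activity, by an unknown mechanism. An enzyme that works across several pH units then appears to have one narrow optimum.

Or take KPC-2, an enzyme that breaks down antibiotics. Phosphate competes feebly with its substrate, probably for the same pocket, but an ordinary buffer supplies so much that the enzyme looks several times less efficient. In both cases, something plentiful enough to be regarded as scenery changes the result.

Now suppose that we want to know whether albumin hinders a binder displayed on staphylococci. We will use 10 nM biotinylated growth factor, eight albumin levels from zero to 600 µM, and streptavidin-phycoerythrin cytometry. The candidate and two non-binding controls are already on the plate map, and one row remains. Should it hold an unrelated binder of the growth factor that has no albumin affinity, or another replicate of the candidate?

Our scenery is albumin, and we are trusting fluorescence as the enzymologists trusted rates. Their experience tells us to question the baseline, but cannot give the direction. Those buffers depress the reading, whereas albumin, on limited evidence and for no established reason, can raise it. That gain could conceal a partial loss to competition, however often we replicated it.

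So give the row to the unrelated binder, at all eight levels. The rise requires target binding, which means that both negative controls will miss it. Treat the new curve as what no competition looks like, and suspect competition if the candidate falls while that curve holds or climbs.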